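When recovery depends on a property of the target, the recovered portion is both smaller than the whole and different in kind.

In extracts of infected leaves, pathogen proteins associated with the host's uptake compartments are recovered mainly from a medium-speed pellet, probably because those compartments are fairly large. Keeping only the high-speed pellet, where small vesicles are expected, sacrifices most of the signal.

Bacterial films are measured by staining them and extracting the dye with ethanol. Treated films can retain more dye than controls, possibly through denser attachment, so precise readings miss a real increase. In each case, the informative material stays in the fraction nobody measures.

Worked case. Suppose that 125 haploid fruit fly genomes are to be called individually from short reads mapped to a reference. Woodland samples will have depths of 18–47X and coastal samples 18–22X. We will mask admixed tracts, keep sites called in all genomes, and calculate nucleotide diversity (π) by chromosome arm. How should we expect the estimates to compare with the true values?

The unmeasured fraction here, equivalent to the pellet or the retained dye, comprises every site with even one failed call. Such sites are disproportionately variable. Both estimates will therefore be too low and rest on reference-like sequence, and a real contrast may shrink. Restoring the sites is only half the remedy, because the shallow coastal genomes will still look artificially alike.

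Depth should be handled by choosing genomes while tolerating missing calls. Calculate each pairwise distance as differences divided by sites called in both, including invariant sites. Plot depth against mean distance to a panel about equally related to both populations, and locate the plateau. If it begins at 25X, estimate woodland π from genomes above that depth. No coastal genome would qualify, so report only a ratio: coastal π divided by the π of woodland genomes at 18–22X, over the same regions.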